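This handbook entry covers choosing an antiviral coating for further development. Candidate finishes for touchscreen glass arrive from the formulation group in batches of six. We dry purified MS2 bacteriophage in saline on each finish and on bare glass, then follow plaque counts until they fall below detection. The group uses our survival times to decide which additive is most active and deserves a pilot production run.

1. Measure drop footprints on every finish. Sparse deposits become undetectable sooner, so with identical drops, an additive that merely spreads liquid can look antiviral.
2. Match infectious units per wetted area by confining equal doses and volumes to equal areas. Failing that, use concentration = target density × footprint / volume, and report doses and drying times, since both will differ.
3. Include a tenfold lower density, because the effect's size needs checking on each finish.
4. Advance additives that shorten survival at matched density, since spreading alone cannot explain their advantage.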